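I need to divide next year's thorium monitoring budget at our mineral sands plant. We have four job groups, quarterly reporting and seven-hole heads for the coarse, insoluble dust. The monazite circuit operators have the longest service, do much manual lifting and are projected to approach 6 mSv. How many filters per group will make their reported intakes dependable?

Choosing a sample size assumes that my stand-in for intake is centred on the truth. Extra replicates shrink random error and leave a shared bias untouched.

These filters may well understate intake. Mineral sands bioassay can come out three to four times higher, probably in part because heads miss coarse dust, groups hide individuals and people breathe harder than assumed. I could spend everything narrowing an interval around too low a dose.

I'll first fund a size-validated head, a workload assessment and repeat sampling of individual monazite operators. I'll also reserve money for several 24-hour urine analyses per operator, plus unexposed controls, after checking detectability. Intakes modelled as Type S will be compared with air estimates for the same employment period. The remaining filters will go first to groups with geometric standard deviations of 2.5 or more, and to investigating persistent mismatches.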